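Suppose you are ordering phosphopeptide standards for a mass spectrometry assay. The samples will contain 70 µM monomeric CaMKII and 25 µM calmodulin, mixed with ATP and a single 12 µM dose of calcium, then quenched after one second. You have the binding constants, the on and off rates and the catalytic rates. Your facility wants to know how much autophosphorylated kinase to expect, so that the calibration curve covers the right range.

Notice that 12 µM calcium faces 100 µM of binding sites, for just one second. Both calmodulin lobes will rarely be full together. Calculate fully loaded calmodulin from equilibrium, and your standards could be a hundredfold too concentrated, even though ignoring kinase binding by partly loaded forms pulls the estimate down severalfold. Instead, integrate rate equations for zero, one or two ions per lobe, on and off the kinase, conserving calcium and letting bound subunits pair and phosphorylate. That hundredfold comes from models alone, so measure a pilot sample before ordering.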